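Procedures that take a specimen apart often remove more than intended, and the loosest pieces go first.

Yeast cells under mild heat gather certain proteins into visible granules. Break the cells and spin the granules down, and one such protein can be missing while the usual markers remain. It probably lets go during extraction, and chemically fastening it beforehand can recover it.

Heart tissue grown without serum can seem exhausted after its outgrowing cells are harvested with an enzyme. Probably the enzyme has also eaten the coating that new cells grip. In both cases, a loss caused by handling passes for biology.

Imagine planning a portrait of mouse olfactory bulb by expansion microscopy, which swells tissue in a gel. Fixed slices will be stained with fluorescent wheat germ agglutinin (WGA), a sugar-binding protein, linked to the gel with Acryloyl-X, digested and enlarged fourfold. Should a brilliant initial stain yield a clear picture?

Once again, something must cling on through digestion, and whatever cannot will look scarce. WGA stands where the granule protein and coating stood. Acryloyl-X grips the amino acid lysine, and WGA has little, which is probably why it can wash away and leave real structures dark. Neither early brilliance nor experience with antibodies predicts the outcome.

A dish can be recoated afterward, but this pattern should be secured beforehand. Start with biotin-tagged WGA, around 5–20 µg/mL overnight. Wash, then add acrylamide-modified streptavidin, around 10–20 µg/mL overnight, which catches the biotin and becomes part of the gel. After digestion and rinsing, light it up with 1 µM biotin-coupled dye. Not every laboratory sees the loss, so check by expanding a conventionally stained slice alongside.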